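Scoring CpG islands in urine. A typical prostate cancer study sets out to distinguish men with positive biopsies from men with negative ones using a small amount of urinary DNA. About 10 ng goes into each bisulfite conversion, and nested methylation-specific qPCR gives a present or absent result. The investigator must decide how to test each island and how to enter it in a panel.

Assays on different regions and strands of one island often detect different patients in this material, so a single assay misses detectable cancers. Design a forward-strand and a reverse-strand assay on separate regions, each with outer primers under 200 bp apart. Relative to the better assay alone, the pair adds a few to about 25 percentage points of sensitivity, usually at a smaller cost in specificity. Call the island positive when either amplifies, count it once, and allow for extra false positives when setting how many positive islands the panel requires.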